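When does a supporting ingredient stop being innocent? TCEP is added to keep proteins reduced, yet a few millimolar can halt a transporter that carries succinate. Its acidic groups probably mimic the far scarcer substrate, and the assay reports no working protein.

Phosphate is added to steady pH, yet it slows the activation of some polysaccharide-cutting copper enzymes and makes them fail sooner, lowering yields. In each case, a side effect that would be negligible in traces matters at working concentration.

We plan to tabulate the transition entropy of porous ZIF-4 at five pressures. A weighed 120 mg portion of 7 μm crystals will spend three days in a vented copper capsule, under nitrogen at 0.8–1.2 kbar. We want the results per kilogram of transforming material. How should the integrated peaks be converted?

Nitrogen is there to transmit pressure, but like those additives it is plentiful and has access to the sample's interior. Dividing by the loaded mass assumes that it disables nothing, and would understate the answer. For ZIF-4, expect over half the powder to be inactive within a day, much of it as a dense polymorph, despite conditions far milder than published thresholds. The transition also rises by tens of kelvin, probably from retained gas.

Venting does not restore the original solid, so characterise what comes out as a new one. Find its ambient transition, and quantify dense and untransformed mass fractions by diffraction on both sides. Subtract both from one, and divide the total-mass entropy by the remainder. Report both values, calling the corrected one a lower bound if any inactive material escapes quantification.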